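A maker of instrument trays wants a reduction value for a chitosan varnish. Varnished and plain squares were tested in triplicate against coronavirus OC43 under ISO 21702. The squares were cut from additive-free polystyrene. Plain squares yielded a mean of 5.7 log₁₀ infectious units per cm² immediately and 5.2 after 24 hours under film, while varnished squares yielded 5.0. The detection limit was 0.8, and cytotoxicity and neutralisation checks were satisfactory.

The natural first move is to subtract varnished from plain, and following the losses shows that this is correct here.

Surviving fractions multiply, so log losses add. Start at U₀, and let d be background decay, s the extra loss on the bare material and a the extra loss on the coated surface. The final uncoated and coated titres are then:

U = U₀ − d − s

C = U₀ − d − a

Subtraction gives U − C = a − s. Decay cancels, and the result equals the coated surface's activity whenever s is negligible.

The reading fails when s is large, as it can be for OC43 kept wet on stainless-steel filter, where it may reach several log. One then needs a parallel plastic control to isolate d, and a brief drying exposure to try to remove s.

These squares are already inert plastic. Accordingly, d + s is only 5.7 − 5.2 = 0.5 log, leaving over four log of measurable range. No extra control or exposure is needed. Report 5.2 − 5.0 = 0.2 log with its replicate spread. The varnish shows little or no activity under these conditions.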